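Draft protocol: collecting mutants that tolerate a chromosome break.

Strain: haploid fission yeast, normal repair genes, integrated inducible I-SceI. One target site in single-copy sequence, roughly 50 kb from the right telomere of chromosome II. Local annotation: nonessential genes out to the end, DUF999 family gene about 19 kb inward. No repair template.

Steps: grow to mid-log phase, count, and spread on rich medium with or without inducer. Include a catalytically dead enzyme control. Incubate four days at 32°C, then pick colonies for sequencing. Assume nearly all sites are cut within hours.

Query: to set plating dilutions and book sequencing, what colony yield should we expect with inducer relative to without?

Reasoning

The usual expectation for a haploid with no template is that very few cells survive. Accurate rejoining restores the site for recutting, sister chromatids are both cut, and colonies come from rare end joining errors or telomere addition. That would suggest a yield well below one percent, but it assumes that losing the distal fragment is lethal or that the remaining end cannot be stabilised.

Here everything distal is nonessential, so the fragment can go. The inward end then has to acquire a telomere before resection reaches an essential gene. Direct telomere addition is inefficient, and your single-copy site offers no immediate homology. However, resection in fission yeast can run for tens of kilobases, so the DUF999 gene 19 kb inward is within reach. That family has related copies near other chromosome ends. Once exposed, it could invade one of them and copy out to the telomere by break-induced replication. So although you supply no template, the genome probably does, and this repair permanently removes the cut site.

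Could divergence between copies or checkpoint arrest keep the yield low anyway? Divergence may reduce efficiency, and it is my main uncertainty, but there are several potential donors and recombination is intact. Arrest while resection covers that distance should last hours, which a four-day incubation would largely hide. Enzyme-independent effects of the inducer are covered by your dead enzyme control.

I would therefore plan for a yield of the same order as the uninduced plates, plausibly approaching 100 percent. I am moderately confident of high survival, and less so of the exact figure. Plate a few hundred cells in both conditions, adding one hundredfold denser induced plate in case I am wrong. Before booking much sequencing, check a dozen colonies by PCR for loss of sequence between DUF999 and the cut, because I expect mostly recombinants with a replaced chromosome end, with few true tolerance mutants.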